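The serial reaction time task is meant to measure learning, by how much people slow down when a practised sequence of cues is replaced. But they begin adapting within a few repetitions, so averaging the whole replacement block probably understates the first jolt.

Microbiologists measure biofilm by dissolving all the stain in a well. That adds the ring at the surface to the film on the bottom, and a heavy ring can hide a strong response below. Both scores blend a part that changes greatly with one that changes little.

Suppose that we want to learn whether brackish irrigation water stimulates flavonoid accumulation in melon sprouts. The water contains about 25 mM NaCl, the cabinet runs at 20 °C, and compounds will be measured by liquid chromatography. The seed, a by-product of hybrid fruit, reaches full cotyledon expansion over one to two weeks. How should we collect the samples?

A population spread out in time may contain several kinds of responder, and combining them lets the indifferent mute the sensitive. Early sprouts could correspond to the first repetitions or the bottom film, and late ones to the adapted trials or the ring. In melon, salt can nearly double the flavonoid diosmetin in early sprouts while barely moving it in late ones, although cultivars vary. A blend would suggest a modest, general effect.

Sprouts that look alike but are ready a week apart can differ chemically more than salted and unsalted ones. Pick fully expanded sprouts around days 6 and 14, allowing an extra day or two with salt and excluding overgrown ones. Weigh, freeze-dry and extract each tray's cohorts separately, then analyse cohort as a factor, including its interaction with water type.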